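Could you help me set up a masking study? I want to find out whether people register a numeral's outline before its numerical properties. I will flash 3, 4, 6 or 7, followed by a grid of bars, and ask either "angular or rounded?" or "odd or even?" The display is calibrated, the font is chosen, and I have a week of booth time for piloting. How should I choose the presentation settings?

Most people would give every numeral one contrast and tune average accuracy. But if your bars hide 4 and 7 best, seeing nothing signals "angular" while revealing nothing about parity, creating a false outline advantage.

Spend the week on present/absent trials, half of them blank. For each observer and numeral, calculate d′ = z(hit rate) − z(false-alarm rate) at intermediate mask delays. Adjust each numeral's contrast until detection matches, retest, and keep those settings for both questions. The remedy is not well tested, so confirm the match with a detection block in the main study.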